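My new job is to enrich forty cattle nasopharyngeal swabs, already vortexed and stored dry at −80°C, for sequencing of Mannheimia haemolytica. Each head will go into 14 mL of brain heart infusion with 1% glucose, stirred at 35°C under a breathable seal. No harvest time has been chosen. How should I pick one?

The ordinary choice is to stop when overall growth stops. That means timing one member by the whole community, which goes wrong if the member runs behind: it gets collected half-grown and looks incapable. Histophilus somni suffers this way in these very cultures. It can multiply despite its fussy reputation, but peaks at around 14 hours, while total 16S is flat by about 10.

Is my target behind the community, then? No. I'm only after M. haemolytica, which under these conditions levels off at about 8 hours, ahead of the total. By the time the bulk has finished, it has too, and waiting for late species would add nothing that I've been asked for.

I'll harvest at the overall plateau, about 10 hours, then pellet, extract and sequence as usual.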